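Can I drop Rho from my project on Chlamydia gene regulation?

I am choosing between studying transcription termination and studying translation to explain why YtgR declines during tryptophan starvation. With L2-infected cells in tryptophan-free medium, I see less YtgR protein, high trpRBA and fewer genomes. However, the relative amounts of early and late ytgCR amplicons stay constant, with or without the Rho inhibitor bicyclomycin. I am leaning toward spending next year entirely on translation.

Best answer: You cannot choose yet, because bicyclomycin had no downstream RNA loss, or polarity, to reverse. Your medium is fine for studying reduced YtgR and trpRBA derepression. However, those responses, and even persistence, can occur without ytgCR polarity.

First establish polarity. Inhibit tRNA charging using 120 µM indolmycin without tryptophan, starting with an 8 to 28 hour infection window if you use HeLa. Compare against both complete medium and your current medium plus vehicle, then corroborate with titrated interferon-gamma. Look for ytgD:ytgA to fall below control levels, and calculate 2^(Ct5′ − Ct3′) across the ytgCR tryptophan codons. The treatment distinction has limited support, so this side-by-side check matters.

Only then add bicyclomycin, at 25 µg/mL for the last four hours. Recovery of ytgD:ytgA tells you the inhibitor acted.

Recovery within ytgCR would support a role for Rho there, but expect that ratio to stay low even when the operon recovers. That outcome would not exclude termination, and these ratios cannot distinguish termination from decay. Assigning the effect to particular codons would require mutating them.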